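Dear Tomas,

Consensus land cover maps are meant to tell ecologists what grows where. Yet a forest score drops both when trees are few and when the source maps disagree, so a species living in badly mapped country can seem to shun forest. Doubtful observations get read as biology whenever one number carries both. Your budget raises a similar issue.

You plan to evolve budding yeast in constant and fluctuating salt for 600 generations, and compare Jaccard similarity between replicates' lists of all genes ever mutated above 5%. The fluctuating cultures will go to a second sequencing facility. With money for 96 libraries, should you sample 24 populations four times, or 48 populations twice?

Before buying replicates, ask what else moves your score, because replication only makes a biased comparison more precise. Your equivalent of map disagreement is the mutation called on just one occasion. If private, it adds to the union alone. Should either facility or salt regime yield more of these, that treatment will look less parallel, and salt will get the credit.

Ecologists need outside imagery to resolve their doubt, whereas you can use your own time series. Choose four samplings, since two would discard everything arising after the first, and spread both treatments across facilities. Count appearances per mutation before merging into genes, then run the comparison with and without single detections. Your 5% cutoff and a chance correction are no substitutes. Finally, check whether restoring high-frequency mutations first seen in the last sample changes the answer.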